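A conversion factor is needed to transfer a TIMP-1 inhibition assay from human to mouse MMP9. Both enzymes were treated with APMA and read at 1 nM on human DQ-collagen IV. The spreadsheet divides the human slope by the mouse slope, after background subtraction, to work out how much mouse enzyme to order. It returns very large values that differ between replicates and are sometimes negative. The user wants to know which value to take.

Use none of them. The mouse slope is probably indistinguishable from the blank, so the spreadsheet is dividing by noise. Human MMP9 digests this human substrate reproducibly, whereas active mouse MMP9 reportedly gives no detectable digestion at 1 nM. Base the transfer on a substrate that both enzymes cleave.

1. Write down the source species of every enzyme and substrate, and treat each combination as needing its own validation.
2. Activate fresh full-length enzyme with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35.
3. Measure cleavage of 25 µg/ml DQ-gelatin over 30 minutes, beginning with 0.25 nM human or 1 nM mouse enzyme. Alternatively, use 20 µM sensitive quenched peptide with about 0.06 nM human or 0.15 nM mouse enzyme. These starting amounts are not conversion factors.
4. Repeat the collagen assay with 1 nM enzyme and 25 µg/ml substrate for three hours at 37°C, exciting at 495 nm and reading at 515 nm. Expect only the human trace to leave the no-enzyme baseline.
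5. Interpret the controls together. If human enzyme cuts that collagen lot and mouse enzyme cuts gelatin, the fault lies in the pairing. If mouse enzyme cuts neither, investigate its activation or quality.
6. Run dilutions on the shared substrate. Where initial rates are proportional to concentration, calculate (sample slope − blank slope) / enzyme concentration. Size the order from these values and keep that substrate for the assay.
7. Add TIMP-1 only once uninhibited wells clearly exceed the blank. Percent inhibition equals 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

Step 4 matters because the evidence is sparse and has no stated detection limit. The cause could be a species mismatch or generally weaker collagen IV cleavage, so mouse collagen is not an assured fix. Draw no conclusions about higher enzyme concentrations, other proteases or basement membranes in animals.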